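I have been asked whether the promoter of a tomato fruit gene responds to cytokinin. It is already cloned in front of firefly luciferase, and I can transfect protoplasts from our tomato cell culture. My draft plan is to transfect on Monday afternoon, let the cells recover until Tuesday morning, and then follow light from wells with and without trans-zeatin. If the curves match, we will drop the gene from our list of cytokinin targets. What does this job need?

The wait until Tuesday needs the most thought. In Arabidopsis suspension-culture protoplasts, an overnight rest brightens untreated ARR5 luciferase wells and takes away much of their cytokinin induction. Reading from about six hours works far better. If my construct behaves similarly, I could discard a real target. Tomato cells and this promoter might keep a different schedule, so I will try an early start first and check it directly.

Signal size matters too. Even when read early, ARR5 responds weakly because B-type response regulators are in short supply. Adding ARR2 roughly doubles its background and enlarges its cytokinin-specific signal about sevenfold or more. I can't count on that gain, since a WUS reporter gets only about twofold and typically needs eight hours.

These are my steps.

1. I will transfect one batch of protoplasts in the morning with 3 µg of reporter, with or without 1 µg of ARR2 plasmid, equalising total DNA with empty vector.
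2. I will divide each transfection into an early set, started at six to eight hours, and an overnight set. Both get replicate mock and treated wells.
3. At each start, I will add 200 µM D-luciferin and read every five minutes. After an hour, I will add 1 µM trans-zeatin or mock and read for ten more hours.
4. For each condition, I will subtract the area under the mock curve from the area under the treated curve. I will also look at the curves themselves, especially without ARR2, where the difference could be small.

If we later test inhibitors on this promoter, I will keep both ARR2 conditions, as ARR2 hides inhibition of the ARR5 reporter by ARR4, ARR7 and ARR15.

I am moving Monday's transfection to eight in the morning, and I will judge the gene at whichever start gives the largest treated-minus-mock signal relative to replicate scatter.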